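Anyone mapping phosphorylation would assume that changing a serine to alanine merely prevents a phosphate from being added. But I read that, in a floppy protein region, it can also loosen a partner docked nearby, probably because the partner touches residues beside its core motif. Several small losses add up, and phosphorylation gets undeserved credit.

The RNA-binding protein TDP43 sets a similar trap. Replacing every aromatic residue in its disordered segments stops droplet formation and damages splicing, so droplets look essential. Yet two tryptophans help splicing separately, and changing only the phenylalanines removes droplets while largely sparing splicing. In both cases, the altered residues seem to have a second job.

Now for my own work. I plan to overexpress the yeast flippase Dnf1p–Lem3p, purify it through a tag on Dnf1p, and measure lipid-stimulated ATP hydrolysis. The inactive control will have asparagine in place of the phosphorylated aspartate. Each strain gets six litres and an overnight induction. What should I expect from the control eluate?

I too am trusting an edit to be selective, when one residue can support several properties. My aspartate corresponds to the serines and aromatics, catalysis is the intended casualty, and the unintended one could be the supply of complex. I expect little activity, but a nearly empty tube would give that too. I might then credit Dnf1p with hydrolysis by a contaminant that accompanies it.

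The analogies can't predict yield. My reason for suspecting it is the related Drs2p–Cdc50p, whose aspartate mutant D560N expresses both subunits very poorly, by an unproven mechanism. Its dephosphorylation mutant E342Q purifies normally and makes the better control.

So I'll also change the corresponding Dnf1p glutamate to glutamine. I'll grow small cultures of all three strains, blot equal membrane protein for both subunits, and compare pilot eluates per culture volume. I'll scale up the glutamine mutant if it matches wild type in yield and background and shows no lipid stimulation.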